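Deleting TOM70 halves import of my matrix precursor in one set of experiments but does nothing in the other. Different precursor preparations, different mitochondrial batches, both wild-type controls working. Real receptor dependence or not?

My best bet is a real but conditional dependence, although you can't claim it while precursor and mitochondria both differ between sets. Tom70 helps keep aggregation-prone, chaperone-bound precursors competent for import, so its contribution to a matrix protein can vary with the preparation. Working wild-type controls don't tell you whether the mutant mitochondria were healthy.

Cross the materials in one experiment, testing both precursor preparations on both pairs of wild-type and mutant mitochondria. Take 2, 5 and 10 minute points at 25 °C, include a valinomycin control, and compare initial rates of protease-protected import. Add Su9-DHFR, which needs little Tom70, and the ADP/ATP carrier as a Tom70-dependent control.

- If the defect follows the precursor, its folding or chaperone state is the likely explanation. Reticulocyte-made protein can need Tom70 when urea-denatured protein bypasses it, and freezing can change solubility. A strong presequence such as Oxa1's binds the lysate co-chaperone TOMM34, which promotes import partly through Tom70. Ammonium sulfate precipitation followed by urea probably strips such factors, so check whether the preparation showing no effect was treated that way. Use fresh, undiluted lysate cleared at 100,000 g for 15 minutes.
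- If it follows the mitochondria and Su9-DHFR is also down, suspect a poor mutant batch. Check membrane potential and blot for Tom20, Tom22, Tom40 and Tim23, then prepare both strains side by side on a nonfermentable carbon source.
- If it follows the mitochondria but Su9-DHFR is normal, look at the pair showing no effect. Confirm that Tom70 is absent from the mutant and intact in the wild type, since proteolysis during isolation can remove the difference. The paralogue Tom71 may also compensate.
- If every combination now shows a defect, your negative experiments were probably sampled at the plateau, where a twofold difference in rate can disappear.

If the old materials are gone, split one fresh translation and compare it untreated and urea-denatured on a new matched pair. Look at absolute import too, since denaturation could narrow the gap by lowering wild-type import. I would call the dependence real once it holds across three independent mitochondrial pairs with normal Su9-DHFR import and is rescued by re-expressing TOM70. For an effect that stays marginal, try the tom70 tom71 double deletion.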